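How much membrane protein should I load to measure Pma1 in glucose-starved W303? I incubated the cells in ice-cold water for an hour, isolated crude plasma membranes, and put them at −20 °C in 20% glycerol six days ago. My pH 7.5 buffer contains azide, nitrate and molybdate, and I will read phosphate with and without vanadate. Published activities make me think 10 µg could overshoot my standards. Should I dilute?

You are more likely to have too little signal. Expect starvation to cut activity about fivefold and frozen storage about twofold, glycerol included. In combination they can leave Pma1 indistinguishable from noise. Since starvation is what you are studying, drop the freezing: make new membranes and assay them immediately, beside a fresh unstarved control.

Keep 10 µg for 60 minutes at 30 °C. Yield is specific activity × mg × minutes, so budget for roughly 80 nmol from fed cells, 10 from starved cells and next to none from your stored tubes. Cover 0–100 nmol with several standards below 10.

Even with your three inhibitors, background can contribute around 10 nmol of vanadate-sensitive phosphate. Add a 40 µM oligomycin condition beside the untreated and 400 µM vanadate wells, and deduct what oligomycin inhibits from what vanadate inhibits. This requires oligomycin-sensitive transporters. Call a remainder within replicate error undetectable, and remember that longer reactions raise background too.

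These estimates have limited support across strains and conditions, so check your own preparation both fresh and thawed.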